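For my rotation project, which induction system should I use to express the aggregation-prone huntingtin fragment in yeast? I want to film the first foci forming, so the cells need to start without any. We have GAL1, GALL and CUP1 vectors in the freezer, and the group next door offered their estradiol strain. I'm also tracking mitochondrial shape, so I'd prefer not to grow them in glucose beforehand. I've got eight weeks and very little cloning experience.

Use full-length GAL1 with raffinose pregrowth, which keeps expression very low without glucose and needs little cloning.

1. Request an existing GAL1 Htt103Q-GFP plasmid, ideally integrating, and its 25Q control, checking the repeat length on arrival.
2. Use a [PIN+] strain, since foci rarely form without that prion.
3. Grow to early log phase in selective 2% raffinose, and confirm there are no foci.
4. Immobilise cells on concanavalin A, add 2% galactose, and image every five to ten minutes for about six hours. Film 25Q too, to reveal mitochondrial changes from sugar or illumination.

If foci appear before induction, use a single integrated copy and less time in raffinose. If they form too quickly, try a short galactose pulse. Avoid GALL here: although weaker when induced, it leaks more than GAL1 in raffinose, probably because its truncation weakens Gal80 repression. Skip CUP1, which also leaks. The estradiol strain is better if galactose itself alters mitochondrial shape, but recheck for uninduced foci and ask which activator it carries: GEV drives GAL1 vectors, whereas Z3EV needs its own promoter.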